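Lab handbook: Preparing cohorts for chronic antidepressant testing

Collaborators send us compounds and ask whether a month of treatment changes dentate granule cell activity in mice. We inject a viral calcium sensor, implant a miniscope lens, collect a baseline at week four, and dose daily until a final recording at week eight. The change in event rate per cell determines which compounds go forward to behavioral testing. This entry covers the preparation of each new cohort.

The customary choice is a sensitive sensor at full titer, but abundant GCaMP6s or jGCaMP8s in granule cells can provoke generalized seizures. These usually cluster 6–8 weeks after injection, so an apparent antidepressant effect could really be a drug acting on epilepsy.

1. Use GCaMP6f. It rarely provokes seizures at similar doses, which justifies detecting fewer faint events.
2. Try serial dilutions with the lens in place for eight weeks, and adopt the lowest that images adequately. Risk rises with dose, and implants may bring onset forward.
3. Monitor pilot mice and GFP controls by EEG, EMG and video for 24–48 hours every week. GCaMP6f's safety rests on little evidence, and short sessions miss seizures.
4. Calculate 19–23 Hz power over 5-second windows every 2 seconds. Review excursions beyond 2–3 standard deviations by eye, because artifacts also cross the threshold.
5. Search population fluorescence for huge events that build slowly, rise sharply, plateau and decline, since these suggest seizures.
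6. Match vehicle controls for time since injection, and report affected mice separately, so that sensor effects do not decide which compound advances.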